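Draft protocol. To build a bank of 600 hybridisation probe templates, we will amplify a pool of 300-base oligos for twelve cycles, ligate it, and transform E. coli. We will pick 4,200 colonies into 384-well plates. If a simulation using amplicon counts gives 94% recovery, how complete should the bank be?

Comments. The counts precede a step that every sequence must survive. Such steps can favour some members, as when RNA switches selected on a tether are lost because their folding hides the attachment site. Here cloning decides what survives, so 94% probably promises probes that you won't get.

Cloning can strongly skew even balanced, equal-length pools, and nobody yet knows why. Limited evidence suggests overestimates of 10 to 45 percentage points, which extra picking barely repairs.

1. Allow for only half the designs until you have post-cloning data.
2. Scrape far more than 4,200 colonies, reserving sister plates.
3. Sequence the scraped plasmids with minimal amplification.
4. Forecast from these frequencies, allowing for imperfect clones.
5. Reclone or resynthesise the depleted templates.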